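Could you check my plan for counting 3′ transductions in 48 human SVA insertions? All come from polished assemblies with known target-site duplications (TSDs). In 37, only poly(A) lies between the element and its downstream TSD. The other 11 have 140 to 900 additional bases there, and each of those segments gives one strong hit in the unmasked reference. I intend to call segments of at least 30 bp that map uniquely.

Go ahead with those rules. They undercount when insertions carry very short extra segments, such as a parent's TSD of about 9 bp, or when sibling copies in the reference give a segment several hits. Your candidates are all at least 140 bp and have one hit apiece, and the remaining insertions have nothing extra to recover, so neither filter discards anything. Apply the cutoff, record the coordinates of each match, and report 11 of 48, or about 23%. Searching parental flanks for short matches would not change that count.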